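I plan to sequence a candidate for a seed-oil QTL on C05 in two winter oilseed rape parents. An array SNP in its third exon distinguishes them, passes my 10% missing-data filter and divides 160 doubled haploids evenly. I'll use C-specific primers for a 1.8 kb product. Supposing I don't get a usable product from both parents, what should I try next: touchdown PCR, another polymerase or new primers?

**Best answer:** All three assume that the template exists, and your evidence for that is a signal that a related sequence could also supply. When a detector's intended target is absent, a close relative can stand in for it, so that absence gets recorded as a different variety of the target.

In rape, the relative is the A homoeologue. If one parent has no C05 copy, you could optimise for weeks, and relaxing the conditions might eventually give you the A gene, which you would mistake for a divergent allele.

A SNP can distinguish the parents and segregate 1:1 from within a lost segment, apparently because the probe picks up the homoeologue. So find out whether the copy is there before changing the PCR. Retrieve the markers your filter rejected and sort them by physical position. Scattered failures suggest poor DNA or probe mismatches, but a run failing in one parent and the same eighty or so lines points to a loss, even with a few good markers inside it.

Then place primers in sequence common to A and C, flanking bases that differ. Expect bands from both parents, and Sanger sequence them. If those bases show only A peaks in the troublesome parent, pursue the loss. If they show double peaks, go back to redesigning your C-specific primers.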